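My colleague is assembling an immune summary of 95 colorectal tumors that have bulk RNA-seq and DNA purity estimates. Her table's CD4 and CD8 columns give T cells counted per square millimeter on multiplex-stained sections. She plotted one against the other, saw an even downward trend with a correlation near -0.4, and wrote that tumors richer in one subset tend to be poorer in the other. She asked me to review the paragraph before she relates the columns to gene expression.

These CD4 and CD8 values are counts of stained cells, and the RNA data played no part in producing them. Her reading can stand.

A correlation of -0.3 or below deserves suspicion when both values are fitted from bulk expression by linear-scale least squares. There, a few signature genes that are extreme in tumors can dominate the error and shift signal between two similar references. One would then remove the union of each tumor's highest signature gene and refit until the correlation rose above -0.3.

Her measurements involve no such fit, so deleting genes could not change either column. They are also densities per area, which are not forced to sum to a fixed total. She has no reason to prune anything or merge the subsets.

I recommended that she keep the sentence, show the scatterplot, and give the correlation with its confidence interval, along with the usual description of staining and region selection. It should remain worded as an association in this cohort. She can then begin the expression analysis with both columns as they are.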